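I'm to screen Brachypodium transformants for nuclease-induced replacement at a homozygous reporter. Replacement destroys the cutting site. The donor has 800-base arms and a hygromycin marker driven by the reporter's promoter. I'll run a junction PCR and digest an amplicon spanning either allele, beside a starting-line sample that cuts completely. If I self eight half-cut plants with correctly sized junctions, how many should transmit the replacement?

Incomplete digestion is the obvious fear, but the starting-line sample covers that.

What bothers me is that I'd be identifying an allele by band sizes. Anything else giving those sizes gets counted as the thing I want, so the tally runs high. In engineered tobacco relatives, a native compound emerges from the chromatography column almost with the drug precursor taxadiene, and passes for extra yield.

My donor could supply its own impostor. Since it carries the reporter's promoter, it could recombine into a convincing junction and integrate anywhere. Changes confined to some tissues could also give a half-cut pattern without reaching seed. I suspect that few of the eight would transmit, perhaps none.

Band sizes alone wouldn't tell me where else to look, but limited evidence from barley favours plants whose amplicon doesn't cut at all. Losing both sites probably marks the strong, early cutting that yields heritable replacement. I'll put resistant plants with any junction first, even an oversized one, and give half-cut plants the leftover pots. Since this is untested in my grass, I'll genotype twelve selfed offspring from each. A true event should yield some that keep the junction and have only the donor-derived allele at the target.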